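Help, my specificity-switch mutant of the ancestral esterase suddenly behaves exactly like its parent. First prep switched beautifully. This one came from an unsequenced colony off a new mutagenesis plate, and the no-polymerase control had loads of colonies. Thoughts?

You've very probably purified the parent. A no-polymerase control should give few or no colonies, so loads of them means that template plasmid survived, and your colony could easily be one of those. Sequence the plasmid behind this prep across the whole gene, using the expression culture or its glycerol stock if that's all you have. The quickest route back to working protein is to retransform the plasmid from your first, successful prep, sequencing that alongside it.

If you need to repeat the mutagenesis, the likeliest fault is an incomplete DpnI digest from tired enzyme or too much template. Use about 1 to 10 ng of template per 50 µL reaction, add 10 to 20 units of fresh DpnI, mix well and digest for one to two hours at 37 °C. The template must come from a dam-positive strain such as DH5α, because DpnI needs methylated DNA. Run the no-polymerase control through the same digest, and expect the real reaction to give at least ten times as many colonies. Then sequence three or four before expressing any.

Should the background persist, plate competent cells that received no DNA. Growth there points to failed antibiotic or contaminated cells, so replace the plates or the cells. If the control clears but the real reaction also gives nothing, the amplification was failing as well. Check for product on a gel and try an annealing gradient or back-to-back primers followed by phosphorylation and ligation. Ordering the mutant gene is a reasonable fallback.

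In the less likely event that this clone really is the mutant, suspect a swapped tube or parent carried over on a shared column. Purify it again on fresh resin and assay it beside the parent and any remaining first prep on both substrates. Intact mass can also identify the protein if the substitution changes its mass enough. Nothing so far undermines your original switch, though I'd confirm it with a second, sequence-verified prep.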